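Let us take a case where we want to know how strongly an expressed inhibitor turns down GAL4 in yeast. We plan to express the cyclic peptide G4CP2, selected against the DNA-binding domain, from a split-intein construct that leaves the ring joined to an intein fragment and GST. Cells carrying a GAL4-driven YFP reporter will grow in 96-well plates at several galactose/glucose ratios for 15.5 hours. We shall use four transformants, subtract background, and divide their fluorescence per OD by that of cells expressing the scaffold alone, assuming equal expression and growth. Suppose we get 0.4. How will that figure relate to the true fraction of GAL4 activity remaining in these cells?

The obvious reading is that about 40% of GAL4 activity remains, so the inhibitor has removed about 60%. YFP production follows GAL4-driven transcription, subtracting background removes signal unrelated to the reporter, and dividing by OD puts the cultures on a per-cell footing. With equal growth, YFP is diluted at the same rate in both, so the ratio of their signals follows the ratio of their production rates.

We might hesitate over what is attached to the ring. GST and the intein fragment are far larger than the peptide, and they could stabilise it, help present it to GAL4, or supply the bulk that keeps GAL4 off DNA. The free peptide might then inhibit much less. Could this make our 0.4 wrong?

It could if we were using the figure to predict the potency of a synthetic, untagged ring. But we asked how much GAL4 activity remains in these cells, and the inhibitor in these cells is the whole fusion. If its bulk helps block GAL4, that GAL4 really is blocked, and the reporter correctly records the loss. Anything the scaffold does on its own, including the burden of making it, is also present in the equally expressed control that we divide by. What remains is the effect of adding the G4CP2 sequence to that scaffold.

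The obvious reading therefore holds. Our 0.4 is a fair estimate of the fraction of GAL4 activity remaining relative to scaffold-only cells, averaged over the population and the period in which YFP accumulated. We calculate it separately for each galactose/glucose ratio and use the spread among the four transformants to express its precision. Wherever we obtain 0.4, we can report that the expressed G4CP2 fusion reduces GAL4-driven transcription by about 60%.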